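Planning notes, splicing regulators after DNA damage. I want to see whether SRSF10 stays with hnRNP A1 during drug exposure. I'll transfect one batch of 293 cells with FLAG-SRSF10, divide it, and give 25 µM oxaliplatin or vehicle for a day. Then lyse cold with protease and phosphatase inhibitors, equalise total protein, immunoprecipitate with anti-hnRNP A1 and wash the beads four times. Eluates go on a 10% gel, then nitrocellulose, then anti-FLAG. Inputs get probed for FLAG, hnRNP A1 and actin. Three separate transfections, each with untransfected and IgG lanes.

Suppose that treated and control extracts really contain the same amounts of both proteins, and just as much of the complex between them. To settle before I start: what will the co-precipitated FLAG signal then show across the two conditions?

Your FLAG signal depends on how much complex is in the extract and what fraction of it you recover. You have stipulated that the first is equal, so a difference would need oxaliplatin to change recovery or detection.

The antibody could in principle capture hnRNP A1 less well after treatment, since stress can alter the protein's modification and location. However, any effect of location on extraction is already covered by your assumption of equal amounts in the extracts. A modification would have to affect the epitope on a substantial share of the molecules, and nothing here suggests that. Even if the antibody is limiting for such an abundant protein, equal antibody and equal hnRNP A1 should give the same captured fraction. Reprobing the eluates for hnRNP A1 would confirm this easily, but I would not expect a difference.

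SRSF10 phosphorylation can also change after DNA damage, and your phosphatase inhibitors should preserve that difference. This could shift the band or redistribute it within a doublet, but anti-FLAG recognises the tag, so the summed signal should be little affected. Full-length tagged SRSF10 runs at roughly 40 kDa, which a 10% gel separates from the antibody chains near 50 and 25 kDa. Your untransfected lanes will show any background there.

You should see about the same co-precipitated FLAG signal in the oxaliplatin and vehicle lanes, with a treated-to-control ratio scattering around one across the three transfections and little or no corresponding band in the IgG and untransfected lanes. Quantify the whole band or doublet in case its mobility shifts, and go ahead as planned.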